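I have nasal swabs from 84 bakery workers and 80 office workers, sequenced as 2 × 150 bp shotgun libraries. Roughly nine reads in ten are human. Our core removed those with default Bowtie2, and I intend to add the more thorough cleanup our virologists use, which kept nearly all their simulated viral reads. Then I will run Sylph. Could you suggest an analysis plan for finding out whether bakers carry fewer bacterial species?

Most people would run the extra cleanup and count species once, trusting the viral simulation. But very-sensitive-local Bowtie2 with unpaired mates can cut Sylph richness in nasal samples by about two-thirds, even after default cleaning. Viral read retention does not tell you whether scarce bacteria stay detectable, so measure the effect on your swabs.

1. Preserve the input reads under controlled access.
2. Filter them twice against T2T-CHM13, once with default end-to-end alignment and once with `--very-sensitive-local`, aligning mates independently. In each version, keep a pair only if both mates survive.
3. Run Sylph identically on both. For each worker, calculate richness loss as 1 − (sensitive count / default count). This is the essential measurement. Compare Shannon diversity, which may fall, and evenness, which may rise. Bray-Curtis dissimilarity can stay small because mostly rare species vanish.
4. Find consistently depleted species, with filter as a fixed effect and sample as a random effect.
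5. Compare estimated average nucleotide identity in surviving species. A fall hints at lost bacterial reads, and a rise at removed human interference. Check several, as limited evidence suggests low-GC genomes suffer more.
6. For lost species that matter, align discarded reads to their genomes and the human genome. Full-length bacterial matches spread across the genome suggest real loss. Better human matches suggest a false call.
7. Report the bakery versus office comparison under both filters. Neither count is established as correct, so a difference found under only one must be described as filter-dependent.
8. Deposit the sensitive version, since default GRCh38 cleaning can leave enough human reads to reveal sex. Finding nothing on rerunning the same filter does not prove anonymity.

The two-thirds figure rests on one body site and one profiler. Step 3 gives you your own figure.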